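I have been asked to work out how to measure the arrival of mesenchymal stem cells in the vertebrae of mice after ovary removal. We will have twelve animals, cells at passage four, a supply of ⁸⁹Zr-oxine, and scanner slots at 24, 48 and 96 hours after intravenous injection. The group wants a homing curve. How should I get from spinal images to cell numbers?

Any conversion would assume that the signal stays inside the thing I loaded. If some gets out and remains detectable, the map grows larger than the territory really occupied. I remember this from plant roots, where a red reporter protein can slip into adjoining cells and make a promoter look active where it is silent.

My escaping reporter would be zirconium from cells that die after injection. It travels in blood, and its known destination is bone, exactly where I have to measure. Dividing spinal activity by activity per cell would give me too many cells, and a rising curve might be nothing but accumulating metal.

A free-isotope group would show me this without curing it. I need the metal excreted before it deposits, so I will put deferoxamine in the animal protocol: 50 mg/kg intramuscularly, 30 minutes ahead of the cells, then three doses daily to 96 hours. Deferiprone would be my choice for ⁶⁸Ga, but works less well for zirconium. Live cells appear to keep their label, which I will confirm in chelator versus buffer. I will leave some mice unchelated, and treat the remaining spinal signal as an upper estimate of homing.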